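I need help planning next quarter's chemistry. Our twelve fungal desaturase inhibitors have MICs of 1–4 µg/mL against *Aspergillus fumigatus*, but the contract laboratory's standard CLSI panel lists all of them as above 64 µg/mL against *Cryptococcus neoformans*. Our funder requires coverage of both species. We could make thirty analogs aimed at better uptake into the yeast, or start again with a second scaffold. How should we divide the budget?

Hold off on both options, because the coverage gap may come from the assay. Standard panels are incubated in air, where a desaturation inhibitor can miss *C. neoformans* despite inhibiting it at the roughly 5% CO2 of tissue. You could spend a quarter chasing activity that you already have.

Ask the contractor to rerun all twelve on matched plates, one set in air and one in 5% CO2. Specify a shared inoculum of 1,000 cells/mL, RPMI 1640 with 165 mM MOPS at pH 7, no serum or Tween 80, permeable seals, and 72 hours at 35°C for both sets. Require stable pH, healthy drug-free growth in each atmosphere and an independent repeat. Request both complete-inhibition MICs and their air-to-CO2 ratio, treating a consistent ratio of four or higher as meaningful. The effect has little precedent, so one analog should not stand in for the series.

If some CO2 MICs approach your *Aspergillus* range, fund the present scaffold and rank its analogs on those values, telling the funder that efficacy in animals is untested. If the series fails under both conditions, the spending on new chemistry is justified.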